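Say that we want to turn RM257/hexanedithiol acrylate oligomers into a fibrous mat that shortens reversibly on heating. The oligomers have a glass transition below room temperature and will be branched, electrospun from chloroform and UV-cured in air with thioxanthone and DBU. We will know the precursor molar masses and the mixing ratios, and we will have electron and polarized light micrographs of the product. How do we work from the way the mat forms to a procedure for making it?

First, the jet must survive as a thread. Short linear diacrylates give droplets or beads, so we branch them. Mix them cold with the tetrathiol PeTT in dichloromethane, add DBU, and stir for 24 hours at 40 °C. Define R = 2 × (moles of tetrathiol)/(moles of oligomer), and hold it below 0.5 to avoid microgels.

Second, the network must retain alignment and still move. One mole of diacrylate takes R/2 moles of tetrathiol, leaving 2 − 2R moles of acrylate ends. Counting each remaining end and each tetrathiol as a junction gives 2 − 3R/2 moles in a mass of Mn + RM/2, where Mn is the mole-weighted precursor molar mass and M is that of the tetrathiol. The theoretical crosslink density is thus (4 − 3R)/(2Mn + RM), in mmol/g for masses in kg/mol. Blend precursors to reach about 1.15.

Third, the fibers must be collected, and here intuition misleads. Their softness suggests leaving the drum unheated to limit fusion and relaxation. In fact, infrared warming improves both fiber definition and mesogen alignment. This step rests on observation, with faster curing only an unproven explanation. Set the drum surface near 50 °C with an infrared lamp. Spin at 0.3 g/mL to start, with 8–16% thioxanthone and 12–20% DBU by oligomer mass, under 365 nm light at 0.4 W/cm².

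Fourth, each micrograph reflects formulation, flight and collection together. To separate out the lamp's part, repeat the run unheated with the same solution and settings.

Fifth, only the cured network counts, so wash both mats in dichloromethane. Shape and molecular order can fail separately, so read the first from electron micrographs and the second from polarized ones.

The decision follows. Two poor mats call for changes to initiator, UV and crosslink density. A worse heated mat calls for a lower temperature. In any other case, keep collecting near 50 °C.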